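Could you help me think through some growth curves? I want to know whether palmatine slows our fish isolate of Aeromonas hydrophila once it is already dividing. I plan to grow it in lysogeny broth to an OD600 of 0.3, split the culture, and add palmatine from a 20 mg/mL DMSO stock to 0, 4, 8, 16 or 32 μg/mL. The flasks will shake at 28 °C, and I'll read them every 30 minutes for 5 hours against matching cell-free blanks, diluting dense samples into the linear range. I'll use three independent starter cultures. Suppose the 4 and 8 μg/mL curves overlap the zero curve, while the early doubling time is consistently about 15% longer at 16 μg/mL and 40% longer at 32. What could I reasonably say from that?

The obvious reading is that palmatine slows dividing cells in a concentration-dependent way. Doubling times that are 15% and 40% longer correspond to growth rates about 13% and 29% lower.

The one thing that rises alongside palmatine is DMSO, so could the solvent be responsible? Your stock gives 0.08% DMSO at 16 μg/mL and 0.16% at 32 μg/mL. Slowing a robust bacterium in rich broth generally takes roughly a percent or more, so these amounts are far too small to explain your curves. Adding 0.16% to every flask is tidy practice, but the interpretation doesn't hinge on it. Splitting each culture gives all doses the same starting state, and your matching blanks cover any absorbance from the compound.

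The straightforward reading therefore holds. In lysogeny broth at 28 °C, palmatine has no detectable effect on this isolate at 4 or 8 μg/mL, slows its exponential growth modestly at 16 μg/mL, and slows it more strongly, without stopping it, at 32 μg/mL.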